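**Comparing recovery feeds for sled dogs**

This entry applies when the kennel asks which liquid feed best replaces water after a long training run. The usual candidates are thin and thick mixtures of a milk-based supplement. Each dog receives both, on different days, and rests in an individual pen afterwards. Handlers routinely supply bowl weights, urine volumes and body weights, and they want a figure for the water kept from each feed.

Always measure faecal water for both feeds. Carbohydrate that escapes absorption holds water in the intestine, and hard running may worsen absorption. Subtracting only urine can therefore make the thick feed look better when its advantage has been lost on the pen floor. The exercise evidence is limited and comes from people, so establish the size of any effect in these dogs.

1. **Record the water actually taken.** Subtract solids from the mass eaten and add all other water, because equal bowls of thick and thin feed supply different amounts. Log lactose content and carbohydrate per kilogram.

2. **Collect every stool apart from urine, weigh it promptly and score its consistency.** This is the loss most likely to overturn the result. Include dogs with no history of trouble with milk, since tolerance at rest does not guarantee tolerance after running.

3. **Dry a sample to constant mass.** The proportion lost is the water fraction. If drying is impossible, try 0.75–0.90 for loose stools, and include lower values for firm ones.

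4. **Watch for malabsorption.** After a day on food low in fermentable carbohydrate, record gut signs and, where practical, breath hydrogen at baseline and every 30 minutes for four hours or more. Rising hydrogen indicates fermentation but gives no volume, and the human threshold of 10–20 ppm may not transfer. Have handlers report overnight diarrhoea, because losses can come late.

5. **Complete the balance.** Water kept equals water taken minus urine, faecal mass times water fraction, and evaporation. Panting matters, so estimate evaporation from weight loss unexplained by intake and excreta.

6. **Compare each dog with itself.** Enter zero when no stool is passed and display every animal, since a single dog with diarrhoea can shift the average. Declare no winner if plausible water fractions change the order.

7. **Cross-check with body weight, plasma osmolality and plasma volume.** Weight alone includes liquid that is still unabsorbed.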